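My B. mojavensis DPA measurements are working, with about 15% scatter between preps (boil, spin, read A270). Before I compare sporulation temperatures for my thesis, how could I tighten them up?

I'd first tighten how you measure the amount of spores going into each tube, since that often varies more than the DPA reading. Wash in cold water until at least 95% are free, phase-bright spores, disperse clumps, and vortex just before each aliquot. Adjust every prep to the same OD600, around 1 to 2, measured on a dilution. For the final comparison, express DPA per spore using chamber counts of at least 400 spores, because sporulation temperature can change spore size and therefore OD per spore.

Next, check that release is complete. Spores made at higher temperatures are often more heat resistant, so a marginal boil could bias your comparison. Boil your warmest-grown prep for 15, 30 and 60 minutes alongside an aliquot autoclaved at 121°C for 15 minutes, and use a treatment on the plateau. Screw-cap tubes with O-rings, weighed before and after, take care of evaporation.

For the reading, spin at about 13,000 g for 10 minutes and take only the top two thirds. Use the same buffer for samples and standards, such as 10 mM Tris at pH 7.5 with 1 mM calcium chloride, since calcium binding changes the spectrum. Run standards from 10 to 150 µM. Subtract the supernatant of an unheated aliquot of each prep, since nucleotides and proteins also absorb at 270 nm and this background can vary between preps. An occasional scan from 240 to 340 nm should show peaks near 270 and 278 nm. If a broad 260 nm band swamps them, or the unheated reading is high, wash more thoroughly or switch to terbium fluorescence, which is much more selective. Terbium is also a good way to confirm any difference you find between temperatures.

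To see where the effort will pay, put five aliquots of one prep through the whole procedure. If they agree within about 5%, the extraction is fine and the scatter comes from counting or real batch differences, for which 15% is quite ordinary. At that level, five or six independent preps per temperature should detect a difference of roughly 30%. Grow all temperatures side by side from one batch of medium, and harvest at the same stage of spore release.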